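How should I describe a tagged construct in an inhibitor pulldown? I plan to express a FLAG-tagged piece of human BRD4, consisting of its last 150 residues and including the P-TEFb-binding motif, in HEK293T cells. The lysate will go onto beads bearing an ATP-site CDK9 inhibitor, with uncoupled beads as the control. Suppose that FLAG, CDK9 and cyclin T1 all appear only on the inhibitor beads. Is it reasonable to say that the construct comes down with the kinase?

It is, and the boundaries of your construct are the reason. Both BRD4 bromodomains lie in the N-terminal part of the protein, so the last 150 residues contain neither. What you have kept is the motif that recruits CDK9-cyclin T, which gives the fragment a well-established route onto your beads.

With full-length BRD4, I would answer differently. A range of kinase-inhibitor beads enrich it together with BRD2 and BRD3, and LY294002 and its analogue LY303511 capture it by binding its first bromodomain. An intact BET protein therefore deserves to be treated as a putative direct binder until it has been competed separately with a BET inhibitor and MgATP. That concern depends on there being a bromodomain to occupy, and JQ1 would have no site on your fragment.

Go ahead with the usual comparison. Load input, uncoupled-bead eluate and inhibitor-bead eluate from the same lysate, and check that the FLAG band runs at the fragment's expected size. If it is enriched along with CDK9 and cyclin T1, describe the fragment as a passenger of P-TEFb.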